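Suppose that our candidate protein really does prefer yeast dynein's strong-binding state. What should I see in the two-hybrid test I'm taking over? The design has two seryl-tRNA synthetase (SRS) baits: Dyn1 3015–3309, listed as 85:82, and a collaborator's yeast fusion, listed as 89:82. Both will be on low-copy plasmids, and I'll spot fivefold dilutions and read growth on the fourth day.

The whole comparison rests on two constructs holding one domain in different shapes, and my only evidence for that is their names. When shape follows the way that two helices pair up, it is the residues at the joins that count. An error of a single turn can make a supposed contrast into two samples of the same thing.

Our first bait is meant to be the strong one, but 3015–3309 has been given both labels, and behaves as weak 89:82. The real 85:82 fragment starts at 3019. The collaborator's bait might even contain the same fragment as ours. I should therefore expect similar growth from both, possibly none, even if the preference is real. I'd end up reporting either indifference to state or no interaction.

I'll sequence the junctions of both plasmids and make a proper strong bait. Simply changing to 3019–3309 won't be enough, since full strong binding needs the K3077C/A3250C disulfide, which I can't count on in a reducing nucleus. I'll use Dyn1 3097–3220, set directly on SRS's helices with no linkers, and check that the purified fusion has a microtubule Kd near 1 µM. With 3015–3309 reassigned as the weak bait, a partner that prefers the globular domain's strong state should give better growth with the graft.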